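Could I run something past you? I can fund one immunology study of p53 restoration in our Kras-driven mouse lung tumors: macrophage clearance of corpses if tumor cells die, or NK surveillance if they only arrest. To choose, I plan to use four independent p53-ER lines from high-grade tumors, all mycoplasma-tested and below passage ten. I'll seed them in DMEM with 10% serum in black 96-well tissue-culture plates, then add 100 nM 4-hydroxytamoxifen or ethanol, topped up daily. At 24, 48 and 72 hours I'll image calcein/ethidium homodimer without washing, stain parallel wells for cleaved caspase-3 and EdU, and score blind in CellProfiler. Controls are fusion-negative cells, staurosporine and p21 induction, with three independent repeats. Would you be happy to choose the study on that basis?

The choice depends on whether a tumor cell responds to restored p53 in a well as it would in the lung. In this assay, it sits on stiff plastic with abundant glucose, oxygen and serum survival factors, and its ancestors were selected for growing under those conditions. In a tumor, it experiences different matrix contacts, uneven nutrient supply, and signals from stromal and immune cells. These inputs help set how close its mitochondria are to the apoptotic threshold, so the same p53 activation could produce arrest in culture and death in the animal. Evidence for such a switch is mixed across labs.

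Several technical risks are already covered. Imaging without washing retains loose corpses, and three time points with cleaved caspase-3 make a substantial wave of apoptosis hard to miss. Daily top-ups should maintain p53-ER activity, p21 confirms that it is working, and fusion-negative cells reveal drug effects unrelated to the fusion. Staurosporine shows that the cells can die and that death is detectable, although it cannot show that their threshold matches that of a tumor.

Four independent, low-passage lines guard against clonal quirks and prolonged drift, and their high-grade origin makes a p53 response plausible. However, all four share the same artificial surroundings, so they could agree convincingly and still point to the wrong study. Clean EdU loss with little death would establish arrest in culture, while leaving corpse production in the lung unresolved. Death in culture would be suggestive, but would also need confirmation.

I would not commit the funding on the plates alone. The one change is to base the decision on a small p53 restoration pilot in mice bearing established lung tumors, comparing tamoxifen with vehicle. Examine high-grade lesions at roughly one, three and seven days for cleaved caspase-3, TUNEL, p21 and proliferation, including the early sample because macrophages remove corpses quickly. I am confident about the measurements in culture, but the risk of a different fate in vivo is substantial enough to justify that pilot.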